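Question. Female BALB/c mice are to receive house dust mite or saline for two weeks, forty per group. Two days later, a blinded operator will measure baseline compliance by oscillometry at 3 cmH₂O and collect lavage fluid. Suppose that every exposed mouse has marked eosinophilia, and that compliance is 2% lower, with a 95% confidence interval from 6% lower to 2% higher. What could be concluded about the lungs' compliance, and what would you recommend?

Model answer. The obvious worry with a null result is that the exposure failed, but eosinophilia in every exposed mouse rules that out.

What matters more is that a local measurement is being asked to support a global statement. A confidence interval describes uncertainty in the quantity actually measured. If a probe is nearly blind to a change, replication merely gives a more precise estimate of the little that it sees.

Oscillometry samples small volume changes around a set pressure. The interval excludes a large deficit under those conditions, but places no limit on compliance measured over the lung's full range. Concluding that any loss is at most 6% could understate it severalfold.

Indeed, the supposed result is just what this model gives when a large deficit is present. Mite exposure lowers compliance by about 3% on oscillometry and 6% on partial pressure–volume loops, but by about 35% on full-range loops from degassed lungs, probably because degassing equalizes the starting air volume. The defensible conclusion is that small-amplitude measurements detected no difference, leaving a substantial full-range deficit possible.

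I would add the full-range maneuver after oscillometry and make it the primary outcome. Each deeply anesthetized mouse is ventilated with pure oxygen for about five minutes, and its airway is occluded for about five, which is terminal. The lungs are then slowly inflated to 40 cmH₂O and deflated to −10, and compliance is calculated over a fixed deflation window of about 3–7 cmH₂O.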